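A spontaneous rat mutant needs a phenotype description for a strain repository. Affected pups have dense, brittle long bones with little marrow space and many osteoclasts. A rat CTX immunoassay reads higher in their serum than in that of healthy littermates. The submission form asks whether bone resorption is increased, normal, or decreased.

Leave that field open until you have measured resorption in culture. A skeleton carrying huge numbers of feeble osteoclasts may still release excess CTX. Adjusting for TRAcP 5b cannot settle the matter, because the mutation might also hinder that enzyme's secretion. The evidence comes mainly from mice, so check your rats as follows.

1. Collect spleen precursors from about six affected pups and six healthy littermates.
2. Differentiate them on bone slices. The mouse doses of 25 ng/ml M-CSF and 50 ng/ml RANKL are a starting point, but first confirm that healthy rat cells make pits.
3. Count multinucleated TRAP-positive cells in companion wells. Measure CTX in the medium, strip the slices, and measure pit area.
4. Express each pup's resorption per osteoclast, and calculate the affected/healthy ratio with a confidence interval.

Record defective resorption if cells form but the interval sits under a threshold set beforehand from healthy variation. Test more pups if it overlaps. An interval above the threshold shows intrinsically capable cells, although their environment could still restrain them.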